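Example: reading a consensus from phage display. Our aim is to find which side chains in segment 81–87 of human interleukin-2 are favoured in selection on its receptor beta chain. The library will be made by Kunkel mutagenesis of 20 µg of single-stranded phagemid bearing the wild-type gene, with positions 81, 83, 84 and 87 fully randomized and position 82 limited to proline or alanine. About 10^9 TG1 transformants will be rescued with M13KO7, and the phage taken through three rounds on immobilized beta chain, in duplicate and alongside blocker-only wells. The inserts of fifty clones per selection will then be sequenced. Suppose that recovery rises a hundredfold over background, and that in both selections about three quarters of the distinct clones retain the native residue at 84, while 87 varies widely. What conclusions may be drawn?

Your implicit comparison is with a starting library in which the native residue is rare, so consider whether Kunkel mutagenesis breaks that assumption. Unmutated template can survive at a substantial frequency and would supply native residue 84 without any selection. However, it would also retain 87, and it counts only once among distinct sequences. Preferential annealing of template-like oligonucleotides could add some bias, but raising the native residue from roughly 3% to 75% would take an enormous effect that somehow spared 87. Sequencing some unselected clones would give you the exact baseline.

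The blocker-only wells establish that recovery depends on the coated receptor, but they do not cancel differences in folding or display between variants. These could contribute to a preference, although aspartate 84 is a known part of the beta-chain interface, making binding the likelier explanation.

You can conclude that selection on the beta chain strongly and reproducibly favours the native aspartate at 84, while 87 tolerates many side chains under these conditions. Aspartate is not absolutely required, since a quarter of the distinct clones lack it, and variability at 87 does not exclude a minor contact. Assigning a binding-energy contribution to either position would require affinity measurements on single substitutions.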